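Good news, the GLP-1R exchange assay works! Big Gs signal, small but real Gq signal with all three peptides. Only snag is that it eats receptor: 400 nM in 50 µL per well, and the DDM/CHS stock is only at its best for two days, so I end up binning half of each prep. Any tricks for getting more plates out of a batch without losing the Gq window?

Freeze the prep on day one. Add 10 to 20% glycerol, snap-freeze single-plate aliquots and store them at -80 °C. Compare a thawed aliquot with fresh receptor using Gq, since that window will go first. If it suffers, exchange into 0.01% LMNG with 0.001% CHS on the affinity column, which usually extends the receptor's life considerably. Nanodiscs are the fallback.

Then titrate receptor separately for each G protein. Gs may well manage on 25 to 100 nM, while Gq may need the full 400 nM. If your readout allows it, 15 to 20 µL in low-volume 384-well plates gives you about three times as many wells at the same concentration.

Gq exchanges nucleotide slowly, so also try a longer incubation, alongside no-peptide controls. That may let you cut receptor there too.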